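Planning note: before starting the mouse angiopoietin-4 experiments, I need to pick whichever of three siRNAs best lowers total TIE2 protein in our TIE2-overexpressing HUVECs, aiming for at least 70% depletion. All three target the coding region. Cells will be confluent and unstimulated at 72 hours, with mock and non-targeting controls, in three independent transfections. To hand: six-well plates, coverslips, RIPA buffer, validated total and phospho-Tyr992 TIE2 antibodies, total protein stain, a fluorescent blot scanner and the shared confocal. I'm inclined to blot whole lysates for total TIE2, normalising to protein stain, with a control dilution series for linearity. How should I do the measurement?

A 70% depletion leaves 30% of the control signal, a drop of a little over threefold. That is large beside the 10 to 20% variation typical of a careful fluorescent blot. Overexpression should also keep the residual band well above background. The likelier measurement problem is saturation of the control band, which your dilution series already addresses.

Can the siRNAs reach the transcript that supplies most of the protein? An expression construct often lacks the native untranslated regions, but all three target the coding sequence, so they should act on both endogenous and introduced TIE2 unless the construct was recoded. Abundant transcript may make 70% harder to achieve, though the blot would report that shortfall correctly.

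Is 72 hours long enough? Receptor turnover over hours to a day allows several half-lives, and confluent cells dilute the siRNA little through division. Any protein that persists is part of what you need to measure anyway.

Would extraction miss a substantial pool? RIPA generally solubilises membrane receptors well, and whole lysates include both surface and internal TIE2. All cultures are confluent and unstimulated, so there is little reason for a large difference in extractability between treatments. One well should yield tens of micrograms of protein or more, enough for a lane, and TIE2 is too small a share of the total for its loss to distort the stain.

Would the other tools add anything? Phospho-Tyr992 reports activation, which need not track abundance, especially without added ligand. Confocal intensity depends on field selection and receptor distribution, whereas a lysate averages over a few hundred thousand cells. Neither would improve this choice.

Go ahead with the total TIE2 blot you outlined. Normalise each band to its lane's protein stain within the linear range, and express it relative to the non-targeting control from the same transfection, with mock showing any effect of the control siRNA. Choose the siRNA with the lowest mean remaining TIE2 across the three transfections, counting 30% or less as meeting your target.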